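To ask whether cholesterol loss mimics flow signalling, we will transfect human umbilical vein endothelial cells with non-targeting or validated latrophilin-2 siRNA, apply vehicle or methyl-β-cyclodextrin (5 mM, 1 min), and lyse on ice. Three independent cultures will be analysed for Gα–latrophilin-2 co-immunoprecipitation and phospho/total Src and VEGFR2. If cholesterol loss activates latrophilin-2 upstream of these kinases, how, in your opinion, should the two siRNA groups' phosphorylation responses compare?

Let's draw the proposed chain: cholesterol loss, latrophilin-2 engaging Gα, then Src and VEGFR2 phosphorylation. Removing the receptor should break that chain while leaving cholesterol extraction intact.

First we ask whether the treatment suits these cells. Cyclodextrin extraction was worked out on cultured cells and model membranes, and relies on a cholesterol-rich surface directly exposed to the solution. An endothelial monolayer provides that. Bulk depletion usually takes tens of minutes, but accessible plasma membrane cholesterol starts leaving within seconds, and G proteins and these kinases can respond on that timescale. One minute at 5 mM is therefore a reasonable trigger.

Could we instead be disturbing actin and seeing a general structural response? Prolonged extraction can certainly alter the cytoskeleton and junctions. To change our answer, though, that disturbance would have to drive most of the phosphorylation within sixty seconds, independently of latrophilin-2. With such a short pulse followed by cold lysis, that is unlikely. It would also show up as a response persisting after knockdown, so our comparison already tests for it.

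We might also wonder whether knockdown changes resting phosphorylation or kinase abundance enough to mimic a lost response. Each siRNA has its own vehicle group, and we measure total proteins, so a shift that large would be visible.

If the hypothesis holds, we expect cyclodextrin to raise phospho/total Src and VEGFR2 in non-targeting cells, alongside increased Gα–latrophilin-2 co-immunoprecipitation. In knockdown cells, both increases should be much smaller or absent, with some residual response possible from remaining receptor. The comparison that matters is the rise over vehicle in one siRNA group against that in the other. A blunted rise would support latrophilin-2 acting upstream of the kinases, while equal rises despite good knockdown would argue against its being required.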